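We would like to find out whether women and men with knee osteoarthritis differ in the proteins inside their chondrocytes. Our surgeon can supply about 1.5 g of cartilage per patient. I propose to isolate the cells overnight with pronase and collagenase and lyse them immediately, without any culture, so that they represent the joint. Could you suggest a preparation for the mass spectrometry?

Skipping culture still leaves your cells a whole night to react to isolation. Hundreds of proteins end up different from those in cells fixed before digestion, most of them higher, with HMOX1 up roughly a hundred times. Prompt lysis the next morning cannot undo that.

The essential addition is to put each patient's fragments into 0.1% paraformaldehyde for 2 hours at 4°C before any enzyme. Wash them in PBS. Using high-glucose DMEM plus 10% fetal bovine serum at 37°C, treat with 0.1% pronase for an hour, followed by 0.1% type I collagenase overnight on a shaker. Wash the liberated cells and dissolve them in 5% SDS buffer. This preparation supports quantification of about 7,000 proteins.

Do not present the copy numbers as those in the knee, because it has yet to be tested whether fixed cells shed some protein in the digest. Freeze a small undigested piece from every patient, and use it to confirm the sex differences you intend to publish.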